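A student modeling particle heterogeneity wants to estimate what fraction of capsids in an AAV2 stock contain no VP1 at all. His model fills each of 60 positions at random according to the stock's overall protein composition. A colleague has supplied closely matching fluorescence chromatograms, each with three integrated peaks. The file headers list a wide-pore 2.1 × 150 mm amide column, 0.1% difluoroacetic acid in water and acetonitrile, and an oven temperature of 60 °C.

Have the stock rerun near 25 °C before putting any areas into the model, because the prediction magnifies errors in VP1.

Under random assembly, a position holds VP1 with probability n/60, where n is its mean copy number. The fraction lacking VP1 is therefore P₀ = (1 − n/60)⁶⁰. At ordinary VP1 levels, undercounting by one copy roughly triples P₀.

Now trace n back to the detector. The integrator divides a continuous glow at the valleys between peaks. On an amide-HILIC column, heat makes the water-rich surface layer less retentive, and VP1 spills across the boundary into VP2. At 60 °C, this can leave VP1:VP2 at around half its resolved value and put VP2 in the lead. The peaks remain recognizable and the replicates agree, yet a shortfall of two copies would inflate P₀ nearly tenfold.

Obtain the input as follows.

1. Equilibrate at 25 °C and inject at 85% acetonitrile. Try a ramp from 64.5% to 58.5% lasting 21 minutes at 0.1 mL/min, allowing for longer retention.
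2. Integrate VP3, VP1 and VP2 in elution order. Measure separately any small peak lying between VP3 and VP1, which is likely modified VP3.
3. Add runs at 45 and 60 °C. A falling VP1 area matched by a rising VP2 area exposes the spillover. Use the best-resolved condition with satisfactory recovery and carryover, since 25 °C is thinly supported and colder settings are untested.
4. Emission scales roughly with tryptophan content, so divide each area by its tryptophan count to obtain q. Then n = 60 × q₁/Σqⱼ, where q₁ belongs to VP1. This cannot restore misplaced signal.
5. Check n by deconvoluted intact mass spectrometry, totaling each protein's extracted ion areas over its proteoforms and normalizing to 60.
6. Calculate P₀ from both estimates and present both as model predictions, because neither measurement is absolute.

Persistent overlap without an independent check supports only a combined VP1 and VP2 count, which cannot determine P₀.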